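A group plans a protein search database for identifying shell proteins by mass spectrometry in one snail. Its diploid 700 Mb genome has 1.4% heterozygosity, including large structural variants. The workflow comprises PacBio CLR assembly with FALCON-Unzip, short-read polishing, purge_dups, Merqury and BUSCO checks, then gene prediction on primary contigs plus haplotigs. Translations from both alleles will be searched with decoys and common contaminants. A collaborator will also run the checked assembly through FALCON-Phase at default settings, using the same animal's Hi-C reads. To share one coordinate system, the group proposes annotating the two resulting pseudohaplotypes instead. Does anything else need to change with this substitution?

Consider a shell protein allele lying on a haplotig in a structurally divergent region. It is assembled, polished, retained in the alternate set after purge_dups, and counted in the quality checks. Under the original plan, it then reaches gene prediction simply because it is in one of the two files. Under the substitution, it must first be given a position on a primary contig. FALCON-Phase aligns haplotigs to primaries, filters those placements, and uses Hi-C to assign the resulting paired blocks to phases. A haplotig with no acceptable placement, or one nested within another, can be left out. Both pseudohaplotypes may then carry the primary sequence at that locus and look complete while lacking the alternate allele.

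With 1.4% heterozygosity and large structural variants, that is a real risk, especially for sequences that purge_dups reassigned without their original FALCON-Unzip pairing. Shell proteins are often repetitive and variable, so they could be disproportionately affected. Merqury and BUSCO were run before this step and cannot vouch for its output, and repeating BUSCO would say little about missing alleles of lineage-specific genes. At the search, a peptide unique to an omitted sequence would go unmatched or be misassigned, and decoys would not reveal the omission.

Other consequences matter less. The Hi-C reads come from the same animal, so there is no mismatch between individuals. A phase error generally moves an allele to the other pseudohaplotype, where it is still searched, and a switch within a gene leaves most short peptides intact. Collapsed regions will appear twice, but identical translations fall into the same protein group.

The group can adopt the pseudohaplotypes, but should not assume that they contain everything in the checked assembly. Compare the input haplotigs with both outputs to identify omitted sequence. If any is missing, annotate those haplotigs as additional unplaced contigs and include their translations in the database. If none is missing, annotating the two pseudohaplotypes alone is sufficient.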